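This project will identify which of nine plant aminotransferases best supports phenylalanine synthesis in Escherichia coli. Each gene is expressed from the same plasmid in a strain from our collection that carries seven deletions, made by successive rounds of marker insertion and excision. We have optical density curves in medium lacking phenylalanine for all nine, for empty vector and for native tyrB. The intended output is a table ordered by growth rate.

Before ranking anything, we will grow the undeleted parent beside the tyrB control in identical medium. We will fit exponential-phase slopes of ln(OD) against time and divide the control's rate by the parent's. Repeatedly edited strains can carry defects that hold every adequate enzyme, including TyrB, to one speed, so matching TyrB alone proves little. If the ratio is far below one and the candidates cluster, we will make only the necessary deletions in a healthy parent, repeat the controls and remeasure all nine. Good recovery with clear separation will justify keeping the current strain.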